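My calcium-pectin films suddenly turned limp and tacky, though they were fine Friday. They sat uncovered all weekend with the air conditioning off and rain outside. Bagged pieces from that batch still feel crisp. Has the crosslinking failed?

No, your films have almost certainly just taken up water from the humid air. The bagged pieces are a good control, since they have the same crosslinking and are still crisp. Water plasticises pectin even when the calcium links are intact, and any glycerol or leftover calcium chloride draws in more.

To confirm it, weigh a limp piece, dry it at 35 to 40 °C for a few hours or over silica gel overnight, and weigh it again. It should lose mass and firm up. Recover the rest the same way, laid separately on a nonstick sheet with the edges held down to limit curling. Don't pull apart any that have stuck together until they have dried somewhat, and discard any with mould spots or a musty smell.

If they stay tacky after drying, or turn tacky again in ordinary room air, look at the surface. Excess calcium chloride pulls in enough moisture to form a wet film, and a rinse of a few seconds in water followed by redrying should remove it, though you will lose some plasticiser too. A greasy feel suggests glycerol has migrated out, so use less next time, around 20% of the pectin mass. For reassurance about the crosslinking, put an exposed scrap and a bagged one in water for half an hour. Both should swell but hold together, whereas uncrosslinked pectin breaks up and dissolves.

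Before measuring anything, condition the films for at least 48 hours at about 50% relative humidity. A sealed box over saturated magnesium nitrate gives about 53% whatever the weather. Use the bagged pieces for any numbers you plan to report, because swelling and redrying can change a film slightly, and keep the recovered ones for practice runs.

From now on, bag films as soon as they are peeled, with baking paper between them. If they are meant for humid service, they will probably need a moisture barrier such as a wax coating.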